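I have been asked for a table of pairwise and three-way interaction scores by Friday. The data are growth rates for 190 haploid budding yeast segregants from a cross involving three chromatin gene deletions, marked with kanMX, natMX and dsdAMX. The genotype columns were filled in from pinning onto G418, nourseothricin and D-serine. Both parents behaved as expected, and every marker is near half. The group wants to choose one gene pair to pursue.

Before fitting anything, I need independent evidence for the dsdAMX column. D-serine calls can be wrong far more often than antibiotic calls. Two parents cannot represent every progeny background, and opposite mistakes cancel in a ratio, so neither check settles it.

With balanced alleles, random symmetric errors at rate e multiply every term involving that locus by about 1 − 2e. One miscall in ten would cost a fifth of each, enough to reorder my ranking. Errors tied to fitness could invent an interaction.

I will request colony PCR on all the phenotyped stocks, using a flanking primer, a cassette primer and a native-gene primer that distinguish the alleles by product size. Both parents and a water blank go alongside. Empty lanes get repeated, and double bands mean restreaking and checking ploidy. About 30 strains will also get PCR at the antibiotic loci.

Evidence on how common this trouble is remains thin, so I will count our own disagreements and retest them from single colonies. Friday's table will use confirmed genotypes, with unresolved ones left missing.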